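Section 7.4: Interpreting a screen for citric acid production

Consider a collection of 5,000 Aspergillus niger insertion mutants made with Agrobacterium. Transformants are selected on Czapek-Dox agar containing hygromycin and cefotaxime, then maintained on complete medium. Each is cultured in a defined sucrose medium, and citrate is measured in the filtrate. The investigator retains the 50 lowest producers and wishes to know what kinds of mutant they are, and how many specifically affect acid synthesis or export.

The essential step is to grow each purified hit by itself on unsupplemented minimal medium. Recovery from Czapek-Dox seems to have established this ability already, but a selection plate is a mixed culture. Untransformed hyphae and residual bacteria may supply nutrients that a transformant cannot make, and complete medium then preserves it. Such feeding remains a proposed explanation, so the frequency of deficient strains must be measured in each collection.

Screening magnifies that frequency. Auxotrophs make up a fraction f × p / h of hits, where f is their frequency in the collection, p their probability of scoring, and h the overall hit rate. A starved culture makes little citrate, so p approaches one. With h at 1%, just ten auxotrophs among the 5,000 would account for about ten of the 50 hits.

Begin with single-spore isolates raised on rich medium, and verify that they carry no bacteria. Wash the conidia to remove adhering nutrients. Place equal numbers on complete medium, Czapek-Dox without antibiotics, and solidified production medium, separating the strains and including the parent. Record both diameter and density after about seven days, since a starved colony can spread thinly. Also test minimal medium with sucrose, glycerol, ethanol or an organic acid as the only carbon source.

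| Growth pattern | Provisional class |
|---|---|
| Good only on rich medium | Auxotroph |
| Poor on all media | General defect |
| Poor on particular carbon sources | Utilization defect |
| Normal throughout | Specific production defect |

Confirm suspected auxotrophs with pools of amino acids, vitamins or nucleobases, followed by individual compounds. Substitute ammonium for nitrate to reveal assimilation defects. These tests are needed because other lesions, including peroxisomal ones, can give the same pattern.

Finally, determine dry weight under production conditions and whether supplementation restores both weight and citrate. Report the number in each class, and assign genes only after complementation or independent deletion.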